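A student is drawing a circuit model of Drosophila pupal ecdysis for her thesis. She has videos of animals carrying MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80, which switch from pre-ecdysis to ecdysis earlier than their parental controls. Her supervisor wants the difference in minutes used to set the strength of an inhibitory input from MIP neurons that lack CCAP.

**1. What should she do before fitting that strength?**

She should repeat the cross with Pburs-Gal80 or Burs-Gal80. The CCAP neurons that trigger ecdysis, in abdominal neuromeres 1–4, also express both bursicon subunits. Either line shuts down MIP-Gal4 there, whereas CCAP-Gal80, despite its name, leaves some activity.

**2. Doesn't an early switch show that those cells were protected?**

It shows only that they still worked. Silencing them delays or prevents ecdysis, so residual Kir2.1 could hide part of the acceleration and make her fitted inhibition too weak. That bias is expected but unmeasured.

**3. Can she attribute any timing difference between the lines to leakage?**

No, because coverage also differs. Bursicon lines should leave the CCAP/MIP neurons in neuromeres 8–9 silenced. She should time animals with each Gal80, animals without it and parental controls, then interpret the intervals beside segment-by-segment CCAP and GFP staining, using MIP-Gal4 and UAS-mCD8-GFP. She should stain at pupal ecdysis, since the preference for bursicon lines comes from qualitative images of larvae.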